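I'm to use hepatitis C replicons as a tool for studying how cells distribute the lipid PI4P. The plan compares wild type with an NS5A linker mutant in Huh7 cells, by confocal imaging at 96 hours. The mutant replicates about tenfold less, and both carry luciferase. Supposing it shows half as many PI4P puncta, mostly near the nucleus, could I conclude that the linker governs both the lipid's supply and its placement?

I'd be comparing a vigorous system with a feeble one, and crediting the difference to the particular part I had altered. But anything that depends on overall activity will shift however that activity is lowered.

Less replication means less viral protein to stimulate PI4P production, so I could be assigning the linker a job it doesn't have. Puncta can become scarcer even in an unrelated weak mutant whose distribution stays normal. That makes the count my weaker evidence, though neither claim would yet be established.

Could a plasmid settle it? It would be a useful complement, but some NS5A mutants cluster from plasmids and look normal in replicons, and a normal plasmid result wouldn't clear the mutant either. Findings vary between labs, so I'll check either outcome in our own replicating cells.

I need two domain II mutants that are just as impaired. I'll confirm that their 96-hour luciferase, divided by the four-hour value, and their viral protein both match the linker mutant's. Then I'll image all three with wild type and a polymerase-dead control, scoring puncta number separately from distance to the nuclear outline. For each readout, I can claim more than a replication effect only if the linker mutant differs while both controls resemble wild type.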